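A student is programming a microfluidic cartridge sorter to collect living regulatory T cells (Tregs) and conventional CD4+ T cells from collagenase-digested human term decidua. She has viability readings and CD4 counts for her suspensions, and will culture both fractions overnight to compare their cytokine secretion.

**1. How should she identify Tregs?**

She should collect CD25-high CD26-low cells. CD25/CD127 gating suits blood but misses those decidual Tregs that express CD127.

**2. Which cells belong in the conventional fraction?**

She should take CD25-low/intermediate cells, leaving a gap below the Tregs and ignoring PD-1 and CD127. PD-1-high FOXP3-negative cells are probably conventional effectors, so removing them favours resting cells.

**3. How can she check this?**

Results vary between laboratories, so she should stain a fixed spare aliquot for FOXP3 and Helios, then compare both Treg gates for purity and recovery.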